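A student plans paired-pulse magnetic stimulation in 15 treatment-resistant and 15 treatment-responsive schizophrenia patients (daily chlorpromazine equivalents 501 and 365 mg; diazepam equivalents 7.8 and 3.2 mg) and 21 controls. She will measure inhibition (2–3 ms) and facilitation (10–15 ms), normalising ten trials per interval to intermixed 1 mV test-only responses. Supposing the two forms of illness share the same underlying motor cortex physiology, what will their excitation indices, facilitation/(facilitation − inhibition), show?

If the two forms of illness share the same motor cortex physiology, the patient groups should have similar excitation indices, with widely overlapping individual values. Both might differ from controls, for example through weaker inhibition, but the supposition does not require that.

Medication could upset this, because the resistant group takes more of both drug classes. Benzodiazepines are the more plausible influence, since they enhance GABA-A signalling and tend to deepen short-interval inhibition and reduce facilitation. That would push the resistant group towards a more inhibited profile. To change the result, however, the extra dose would need to shift the index by something like three quarters of a standard deviation, roughly the smallest observed difference that reaches significance with 15 per group.

The gap is only 4.6 mg of diazepam equivalents a day. That is a small dose, and tolerance blunts its effects with regular use. The antipsychotic gap is 136 mg, with both groups in the ordinary therapeutic range, where much of the dopamine receptor blockade is shared. Setting each test response to 1 mV also compensates for some differences in overall excitability, although it does not remove drug effects on inhibition.

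The index itself offers some protection. With responses expressed as ratios to the test pulse, it depends only on the inhibited response divided by the facilitated one, and benzodiazepines lower both. As an illustration, ratios of 1.30 and 0.50 give an index of 1.63, while 1.20 and 0.45 give 1.60. Any remaining shift is likely to be small beside the variation between people, especially with ten trials per interval.

The straightforward expectation therefore holds. She should find similar indices in the two patient groups, most likely with no significant difference between them.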